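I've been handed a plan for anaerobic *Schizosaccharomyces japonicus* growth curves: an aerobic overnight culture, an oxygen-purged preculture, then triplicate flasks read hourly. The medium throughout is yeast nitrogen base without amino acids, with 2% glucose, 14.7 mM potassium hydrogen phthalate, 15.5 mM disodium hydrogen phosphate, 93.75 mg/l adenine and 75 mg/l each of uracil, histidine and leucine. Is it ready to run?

Lipids carried over from air could give a false start, but the preculture dilutes those. I'm also counting on an inherited recipe, and recipes that succeed in only some laboratories can leave one with nothing to measure. This yeast can grow anaerobically in Edinburgh Minimal Medium, for instance, but reports conflict without explanation, so anyone using that should pilot it locally.

Does that doubt reach my defined medium? Going through the ingredients, I find that this is exactly the tested alternative, with the buffer and all four supplements. It needs neither ergosterol nor Tween 80. I'll make it up as listed and start the overnight culture.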